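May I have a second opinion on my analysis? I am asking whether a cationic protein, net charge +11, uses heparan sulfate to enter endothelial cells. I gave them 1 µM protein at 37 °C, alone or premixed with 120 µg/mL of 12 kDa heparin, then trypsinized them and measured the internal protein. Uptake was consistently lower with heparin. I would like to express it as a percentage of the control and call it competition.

Your reading is sound. The time to worry is when protein outnumbers the binding sites on long chains. Heparin can then raise uptake severalfold, probably through endocytosed aggregates, an effect that reverses at 4 °C and is absent with short, nonaggregating fragments. Because low doses can inhibit as well, and labs see different outcomes, that range calls for a dose series.

Your concentrations put you far from it. You have 120/12, or 10 µM, of chains, which is 0.1 protein per chain. Dividing heparin's roughly 55 charges by 11 gives room for about five. A competition control should use no more than a third of that capacity, about 1.7 proteins per chain, and you are well below this.

Go ahead as planned. Subtract the background from cells given no protein, divide each heparin value by its matched control, and report the mean percentage and its uncertainty across independent experiments. Describe the result as competition by soluble heparin, consistent with entry through surface heparan sulfate.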